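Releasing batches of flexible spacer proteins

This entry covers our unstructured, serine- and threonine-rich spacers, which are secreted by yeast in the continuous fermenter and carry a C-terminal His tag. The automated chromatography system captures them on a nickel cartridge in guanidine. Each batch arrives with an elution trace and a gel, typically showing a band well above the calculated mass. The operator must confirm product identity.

1. Record the band as possibly truncated, because O-glycans can make even a cleaved chain run oversized.
2. Blot the peak for both tag and target. Cartridges may retain tagless fragments despite guanidine, probably through native histidine clusters, though this mechanism remains untested.
3. Obtain Edman starts for all major bands, including the uppermost, because a surviving C-terminal tag says nothing about the other end.
4. Release the batch as full length only when the same band shows the expected start and the tag, since migration and capture prove neither.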